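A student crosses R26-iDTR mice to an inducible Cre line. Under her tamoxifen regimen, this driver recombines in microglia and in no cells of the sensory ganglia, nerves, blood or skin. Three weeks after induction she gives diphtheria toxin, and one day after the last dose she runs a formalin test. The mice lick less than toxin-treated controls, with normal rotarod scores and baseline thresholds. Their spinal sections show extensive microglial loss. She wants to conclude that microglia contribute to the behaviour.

**1. Under what circumstances would a session this early be misleading?**

It would mislead if the toxin also removed another population that promotes pain. This happens with CX3CR1-CreER, where dorsal root ganglion macrophages remain susceptible three weeks after tamoxifen. Users of that driver should test on the third day after toxin, between macrophage recovery and microglial recovery, and confirm selectivity in cord, ganglia and skin.

**2. Does she need to repeat her experiment on a later day?**

She does not. Her driver causes no recombination in the ganglia, so the macrophages there never acquire the toxin receptor. There is no recovery to wait for. Her sections show that microglia were depleted when she tested, which makes the ordinary comparison with toxin-treated controls appropriate.

**3. What can she report?**

She can report that the result supports a microglial contribution to formalin-evoked licking. The rotarod and threshold results argue against general motor or sensory impairment. Because the driver also targets microglia in the brain, she should leave open where in the central nervous system they act.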